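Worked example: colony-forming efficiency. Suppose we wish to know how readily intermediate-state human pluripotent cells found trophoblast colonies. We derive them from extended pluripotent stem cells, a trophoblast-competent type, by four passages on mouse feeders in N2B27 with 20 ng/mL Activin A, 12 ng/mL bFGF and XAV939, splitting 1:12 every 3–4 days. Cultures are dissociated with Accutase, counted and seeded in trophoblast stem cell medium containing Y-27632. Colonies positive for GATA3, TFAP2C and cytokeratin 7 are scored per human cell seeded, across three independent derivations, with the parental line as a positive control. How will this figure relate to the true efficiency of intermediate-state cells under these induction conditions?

A pluripotent state is maintained by its medium. Extended pluripotent cells depend on a cocktail that includes LIF and a GSK3 inhibitor. Here that support is withdrawn and replaced by Activin A, bFGF and Wnt inhibition for about two weeks, so cells are expected to convert, differentiate or be lost.

Because the parental cells can make trophoblast, we should ask whether unconverted survivors could account for the colonies. Four 1:12 splits amount to a dilution of 12⁴, or roughly 20,000-fold. Cells that stopped dividing would therefore make up around 0.005% of the final culture at most, and even a few further divisions would leave them rare. To remain a substantial fraction, they would have to keep their original identity while nearly matching the growth of the converted cells, in a medium that drives them out of that identity. That is unlikely. As a rough illustration, a generous 0.1% remnant founding colonies at 10% efficiency would add just one colony per 10,000 cells seeded, which would matter only if the assay gave almost none.

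The measured figure should therefore be a good estimate of the true efficiency of intermediate-state cells under these conditions. Counting per human cell keeps feeders out of the denominator, the three markers identify the colonies, and the parental control confirms that induction worked. We report triple-positive colonies as a percentage of human cells seeded, giving the mean and spread across the three derivations.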